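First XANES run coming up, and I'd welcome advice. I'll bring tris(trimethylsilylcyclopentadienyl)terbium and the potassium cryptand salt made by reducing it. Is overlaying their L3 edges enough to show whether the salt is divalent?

They'll nearly overlap even if it is, because the electron enters 5d. Compare second derivatives instead: Tb(III) has a trough 2–3 eV below the white line that reduction erases. My own hunch is that a 2p→5d transition gets buried under the peak.

Measure both solids and a 1:1 mix (unfocused beam, vacuum, 8–100 K), keeping foil, grid and smoothing identical. You could still miss some Tb(III), so check that the UV-vis bands survive scanning and that air afterwards raises the peak slightly. If both hold and the trough is gone, call it predominantly divalent.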